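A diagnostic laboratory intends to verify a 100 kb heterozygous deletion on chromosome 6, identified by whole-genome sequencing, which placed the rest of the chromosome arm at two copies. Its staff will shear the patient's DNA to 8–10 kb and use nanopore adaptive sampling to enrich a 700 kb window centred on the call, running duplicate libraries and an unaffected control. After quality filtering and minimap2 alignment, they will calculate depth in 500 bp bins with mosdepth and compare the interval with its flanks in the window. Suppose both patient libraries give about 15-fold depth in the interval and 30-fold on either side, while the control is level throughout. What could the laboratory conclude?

I'll follow a fragment of the patient's DNA. It is sheared, repaired, ligated to an adapter and left waiting on the flow cell until a pore captures it. Nothing in that handling knows which chromosome 6 homologue it came from, and there is no amplification to distort its abundance. In the pore, its first few hundred bases are read in a second or so, and it is either ejected or allowed to finish.

Could that decision treat the interval unfairly? A fragment starting just outside the window may be ejected before reaching it, but that loss extends only about one fragment length from the edges. The interval lies 300 kb from either edge, so its fragments face the same test as those from its flanks. A fragment crossing the deletion junction also starts inside the window and is accepted.

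Next, the read has to survive filtering and alignment. Repeats or awkward composition could lose reads locally, but they would have to remove half of them across 100 kb, in both patient libraries, while sparing the control. The level control makes that very unlikely. Individual 500 bp bins will be noisy and share reads with their neighbours, but the whole interval holds roughly 170 reads where about 330 would be expected, which is a clear deficit.

I therefore think the laboratory can conclude that the heterozygous deletion is confirmed by an independent method. Whole-genome sequencing establishes the flanks as two copies, so 15-fold against 30-fold means one copy across the interval. The depth steps locate its boundaries approximately, and split reads across the junction, roughly 15 per library if the ends map uniquely, should refine them to near base-pair resolution.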